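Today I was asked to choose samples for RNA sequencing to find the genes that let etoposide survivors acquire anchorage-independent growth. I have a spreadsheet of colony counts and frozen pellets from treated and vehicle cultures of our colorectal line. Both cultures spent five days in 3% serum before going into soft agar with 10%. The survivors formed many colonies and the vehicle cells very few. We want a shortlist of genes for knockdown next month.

Colony counts reflect how cells lived before embedding, and days in low serum can suppress growth despite full-serum agar. I could end up seeking genes for an ability the parents already had. The evidence is slight, so I'll check before sequencing.

I'll grow vehicle and etoposide arms in both 3% and 10%, plate equal viable numbers, and calculate treated minus vehicle colonies per cell within each serum. Increases in both would justify our search. If survivors beat only the 3% control, I'll reframe it around preserved or restored growth and sequence full-serum parents too.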